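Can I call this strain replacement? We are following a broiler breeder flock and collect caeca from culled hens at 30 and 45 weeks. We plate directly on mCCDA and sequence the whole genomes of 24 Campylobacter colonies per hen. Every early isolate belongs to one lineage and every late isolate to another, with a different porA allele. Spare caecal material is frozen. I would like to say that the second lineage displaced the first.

Not yet, since both lineages could have been abundant at both ages. A genome describes its isolate in detail but cannot repair the selection made at picking. Discrete colonies can all come from a minority type while another grows plentifully on the same agar. The reason is unsettled, and extra genomes will not help.

Extract DNA from the frozen material with bead beating and dilute it, initially tenfold. Amplify the porA short variable region in triplicate with a high-fidelity enzyme, alongside blanks, and sequence deeply. Call exact variants, allowing length differences, and discard chimeras, sequences with stop codons and variants with ten or fewer reads overall. Once rarefaction curves plateau, compare ages at equal depth.

At the next sampling, also scrape off and sequence everything on each plate, confluent patches included. That tells you what is culturable, while direct reads tell you what is abundant.

Evidence for this bias comes from few flocks and one medium, so test your own picks. Fair picking misses a type at frequency p with probability (1 − p)^24, and a tiny value for a missed type indicates systematic disagreement.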